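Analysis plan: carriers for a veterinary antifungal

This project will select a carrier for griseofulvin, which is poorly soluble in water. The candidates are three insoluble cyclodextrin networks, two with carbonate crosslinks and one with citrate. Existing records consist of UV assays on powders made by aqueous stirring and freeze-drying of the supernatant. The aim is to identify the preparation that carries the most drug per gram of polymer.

Carriers will be ranked only after a solvent screen. The existing assays may reflect scarce dissolved drug and discarded sediment, and could understate attainable loading by about an order of magnitude.

The principal condition will be absolute ethanol, for every polymer that neither dissolves nor turns tacky in it. We will target 10 mg/mL drug, reducing the concentration or changing to another volatile solvent if dissolution is incomplete. Water and 50% ethanol will serve as comparators, because ethanol's advantage has limited support and an unconfirmed mechanism.

All mixtures will contain 5 mg/mL carrier and be stirred for 48 hours at ambient temperature away from light. Every solid will be filtered off and dried for three days at 25 °C, so that recovery cannot confound solvent.

The primary outcome will be 100 × drug mass / carrier mass, measured by UV after extracting 20 mg in 10 mL ethyl acetate with an hour's sonication and overnight stirring. Since this also counts surface deposits, the leading preparation must differ from a composition-matched physical mixture by electron microscopy, infrared, solid-state NMR and release profile.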